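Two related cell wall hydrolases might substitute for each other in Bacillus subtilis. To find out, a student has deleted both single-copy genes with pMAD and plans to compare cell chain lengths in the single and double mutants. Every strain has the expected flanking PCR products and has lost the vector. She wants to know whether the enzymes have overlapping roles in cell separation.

Ordinarily, correct junctions and vector loss count as proof, yet neither excludes a copy acquired elsewhere during construction. Such copies occur at an unknown rate and could mask chaining.

A displaced gene has new neighbors, so flanking primers miss it. It keeps its interior, so primers there find it. It follows that each deletion needs a PCR with both primers inside the removed sequence, matching no paralog. Measure chains only when that product is absent from the mutant and water, present from the parent, and the mutant DNA amplifies an unrelated locus.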